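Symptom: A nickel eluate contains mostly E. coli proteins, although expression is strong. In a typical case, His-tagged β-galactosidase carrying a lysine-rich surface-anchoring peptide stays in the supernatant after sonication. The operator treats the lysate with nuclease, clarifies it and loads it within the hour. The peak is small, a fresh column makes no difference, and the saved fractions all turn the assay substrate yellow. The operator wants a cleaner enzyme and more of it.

Add sarkosyl (N-lauroylsarcosine) to the next lysate at 0.2%, before spinning out the debris, and leave it mixing gently at room temperature for 15–18 hours. Use 40 mM Tris pH 8.0 with 500 mM NaCl and EDTA-free protease inhibitors. Afterward, centrifuge, filter, load and wash as normal. Include 0.2% sarkosyl in the 500 mM imidazole buffer used for gradient elution, and remove it by dialysis.

The likely fault is poor capture. Cationic fusions can remain dissolved yet fail to bind, leaving contaminants to dominate the peak. Tag masking, soluble aggregates and association with host proteins are possible but unproven explanations. Digesting nucleic acids and hurrying may leave that loss untouched.

Confirm the remedy on a divided lysate, because it has not been benchmarked against nuclease or higher salt. An anti-His blot should show less enzyme escaping from the treated portion. After dialysis, measure specific activity and look for aggregates by dynamic light scattering. If clipped bands appear, try less time or a lower temperature and recheck binding. Do not assume that polysorbate 80 will substitute.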